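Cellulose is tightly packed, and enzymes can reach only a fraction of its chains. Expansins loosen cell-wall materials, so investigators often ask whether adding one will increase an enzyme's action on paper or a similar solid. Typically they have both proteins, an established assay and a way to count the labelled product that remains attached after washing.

Compare reactions with and without expansin across a pH range, because enhancement can vanish at the enzyme's own optimum. Hetero-trans-β-glucanase, for example, tends to gain little from the expansin EXLX1 at its optimum of 5.5, most at 4.5 and moderately at 6–6.8. Include the optimum, the physiological pH and values on both sides, each at least in triplicate. Measure linear, blank-corrected rates, and report their difference and ratio at every pH. This pattern rests on limited in-vitro evidence, so repeat the scan for each new protein pair or preparation.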